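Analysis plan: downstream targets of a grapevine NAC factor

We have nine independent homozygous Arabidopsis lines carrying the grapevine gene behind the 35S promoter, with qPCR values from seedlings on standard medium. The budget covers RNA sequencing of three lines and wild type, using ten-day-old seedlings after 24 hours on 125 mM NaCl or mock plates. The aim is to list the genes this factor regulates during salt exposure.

Line selection will precede sequencing and will rest on salt-treated samples. Salt can deplete a 35S-driven transcript, so lines chosen from the existing values might resemble wild type at harvest, leaving real targets undetected.

1. We will give all lines and wild type the exact treatments planned for sequencing, collecting three independent pools per condition.
2. We will calculate ΔCt as transgene Ct minus the mean Ct of references verified as stable in salt.
3. The three lines with the lowest ΔCt in salt will go forward. Each will be reported with its retention, 2^−(ΔCt salt − ΔCt mock), judged against variation among pools.
4. A drop in a single line will prompt its replacement. A substantial drop across lines will pause sequencing while we examine the construct, starting with an unrelated reporter carrying the same promoter and terminator.
5. In the sequenced samples, we will confirm transgene abundance and ask whether candidate targets track it.

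How often such losses occur is unknown, so we will modify the construct only if we observe one.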